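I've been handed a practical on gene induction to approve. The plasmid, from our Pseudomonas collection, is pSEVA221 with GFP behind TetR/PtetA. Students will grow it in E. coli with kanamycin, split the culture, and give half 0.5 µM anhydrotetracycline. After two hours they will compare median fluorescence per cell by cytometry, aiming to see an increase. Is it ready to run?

Differences in culture density needn't bother me, since fluorescence is read cell by cell. I do pause over using a repressed gene as the baseline, because activity that escapes repression can swallow the contrast. Plant cells with an inducible growth-hormone gene can grow better without any inducer, making induction seem pointless.

To ruin this exercise, untreated cells would have to be nearly as bright as treated ones. That can happen with this cassette in EM42-derived P. putida, where induction can be about 1-fold for unknown reasons. Tet results in that species differ among labs, so I would check the exact construct before using it there.

But only the plasmid comes from the Pseudomonas collection. The cells are E. coli, where this cassette on this backbone is well regulated, and the students need only see a rise. I'll approve it as written: split, induce one half, and read both at two hours.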